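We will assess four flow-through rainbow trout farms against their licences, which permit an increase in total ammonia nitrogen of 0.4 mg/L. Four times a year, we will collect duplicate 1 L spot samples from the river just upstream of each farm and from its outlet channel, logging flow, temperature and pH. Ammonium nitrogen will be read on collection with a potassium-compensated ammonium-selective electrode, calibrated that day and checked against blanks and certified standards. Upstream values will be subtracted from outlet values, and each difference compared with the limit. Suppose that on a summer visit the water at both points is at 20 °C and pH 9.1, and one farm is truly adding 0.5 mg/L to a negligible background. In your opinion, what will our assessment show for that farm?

The licence covers total ammonia nitrogen, meaning ammonium plus un-ionised ammonia, whereas the electrode responds only to ammonium. The gap matters here if more than 20 percent is un-ionised, since that would bring 0.5 mg/L below 0.4 mg/L.

At 20 °C, the pKa of ammonium is about 9.4. At pH 9.1, the ratio of ammonia to ammonium is therefore 10 raised to the power of −0.3, or about 0.5. One third is un-ionised, comfortably beyond the 20 percent threshold, which is crossed near pH 8.8. At pH 7.5, the loss would be only about 1 percent. The equilibrium is effectively instantaneous and the electrode consumes virtually nothing, so waiting for a stable reading recovers none of the missing fraction. Ammonia escaping from a litre sample read immediately is negligible by comparison.

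The outlet will thus contain about 0.33 mg/L of ammonium nitrogen and 0.17 mg/L of ammonia nitrogen. Subtracting the upstream value cannot cancel the error, because that value is nearly zero and the loss is proportional. Potassium compensation addresses a different problem, and ordinary neutral or acidic standards will read correctly because they are almost entirely ammonium. An acidifying buffer added to the samples would remove the bias, but the procedure includes none.

The assessment will show an increase of about 0.33 mg/L and wrongly pass a farm that is 25 percent over its limit, under conditions when the toxic un-ionised fraction is especially high. Each reading should be converted using its own logged pH and temperature before subtraction, multiplying by 1 + 10^(pH − pKa), which is about 1.5 here and restores 0.5 mg/L. Since a pH error of 0.1 shifts that result by roughly 8 percent, enforcement is better based on samples buffered to about pH 6 with matched standards, or on a salicylate total ammonia assay.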